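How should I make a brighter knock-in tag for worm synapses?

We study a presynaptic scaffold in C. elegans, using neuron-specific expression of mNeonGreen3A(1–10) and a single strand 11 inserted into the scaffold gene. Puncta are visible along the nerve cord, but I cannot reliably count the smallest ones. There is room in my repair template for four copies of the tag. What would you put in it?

Most people would paste in four native strands with flexible spacers. With mNeonGreen3A, expect hardly any improvement, likely because the copies bind one another. Instead, drop each strand's last three residues, an aspartate and two methionines, while preserving the spacers. Try capping the shortened strands with one or two aspartates, both with and without tyrosine at position 12. Test these as complete arrays on a folded protein, next to the native array, since single copies can look deceptively good. The mechanism is unproven and worms may differ from cultured cells, so compare transgenes before editing.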